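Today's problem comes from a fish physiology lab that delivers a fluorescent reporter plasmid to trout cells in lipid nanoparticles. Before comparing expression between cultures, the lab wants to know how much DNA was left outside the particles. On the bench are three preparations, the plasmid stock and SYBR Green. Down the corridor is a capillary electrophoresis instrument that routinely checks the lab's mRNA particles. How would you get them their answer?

Your most important decision comes before you load anything: suppress electroosmotic flow and reverse the polarity.

Here is why. Free mRNA separates from particles in bare silica at +10 kV with 0.6 psi. Free plasmid, however, travels with its particles under those conditions. Their mobilities are similar, and both fluoresce, apparently because dye gets inside. Call that shared peak free DNA and you overestimate it. Call it particles and you wrongly announce perfect encapsulation.

So take a 50 µm silica capillary, 40 cm long and 30 cm to the detector. Replace the NaOH rinse with one minute of dynamic neutral coating solution. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Add 10% by volume of 1:100 dye to your intact sample, and inject at 1 psi for 10 seconds. Now apply −10 kV with 0.6 psi forward pressure, exciting at 488 nm and detecting at 520 nm. Look for free DNA around 2–3 minutes and particles around 4–7.5 minutes. If they crowd together, adjust the voltage-to-pressure ratio.

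The evidence covers only a few formulations with plasmid near 3 kb, so test your assignment. Added plasmid should enlarge the early peak proportionally. Treating another aliquot with 10–50% propanol for ten minutes at room temperature, before staining, should move signal into it. Choose a level where release plateaus. We avoid Triton because its micelles might bind DNA or disturb staining.

Can you simply divide peak areas? No, because enclosed DNA is dimmer, which would exaggerate the free share. Read the intact and disrupted aliquots against matrix-matched plasmid standards, correct for dilution, and calculate 100 × free concentration / total concentration.

Finally, validate recovery, linearity and detection limits, and remember that the early peak may include DNA–lipid complexes outside the particles.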